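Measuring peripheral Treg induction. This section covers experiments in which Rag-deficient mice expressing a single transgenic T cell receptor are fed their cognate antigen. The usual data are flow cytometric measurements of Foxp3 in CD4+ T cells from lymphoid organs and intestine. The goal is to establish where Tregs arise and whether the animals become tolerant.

1. Establish an untreated baseline in every tissue you will analyze. The spleen cannot stand in for the gut: ovalbumin-naive, Rag-deficient DO11.10 mice can top wild-type intestinal Treg percentages while lacking thymic Tregs and having very few splenic ones. Evidence is narrow and findings vary by facility, so check your own line.
2. Repeat that baseline for chow and purified diet, preferably begun before weaning. Purified food only partly removes the background, so antigen-fed mice also need controls eating the same base diet.
3. Record absolute numbers, because a large percentage of a sparse population may be few cells.
4. Inspect the thymus to assess origin. Background cells can pass for thymic Tregs by Helios, Neuropilin-1 and Treg-specific demethylation.
5. Before claiming new conversion, remove existing Tregs using a Foxp3-driven depletion system and verify their loss, or transfer sorted naive Foxp3-negative cells into congenic hosts. Otherwise, expansion could explain an increase.
6. Assess tolerance with an antigen challenge, because having gut Tregs does not guarantee protection.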